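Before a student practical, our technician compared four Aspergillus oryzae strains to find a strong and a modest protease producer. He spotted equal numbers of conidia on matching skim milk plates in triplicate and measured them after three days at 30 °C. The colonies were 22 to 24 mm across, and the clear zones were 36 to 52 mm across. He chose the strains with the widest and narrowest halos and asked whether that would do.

His reading is sound. Immediate scoring misleads when a mould grows over its clearing and leaves little or no margin. In that case, a week at 4 °C halts the colony while its enzyme clears farther out. Here, every zone already extends at least 6 mm beyond the mycelium, so refrigeration is unnecessary. He should report colony diameter C, clearing diameter H, and halo width, (H − C)/2, from the measurements he has. As a rough screen for a class, that is enough to go ahead with his two strains.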